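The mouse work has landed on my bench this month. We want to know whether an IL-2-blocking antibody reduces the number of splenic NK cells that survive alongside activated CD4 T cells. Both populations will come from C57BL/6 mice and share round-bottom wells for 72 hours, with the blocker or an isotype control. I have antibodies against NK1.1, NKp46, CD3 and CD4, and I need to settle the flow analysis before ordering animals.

Normally I would drop every CD3-positive event and count the NK1.1-positive remainder, but that assumes CD3 stays on the cell that made it. Human NK cells can take up CD3 from activated CD4 T cells they touch, and they can look faintly CD4-positive as well. If mouse cells do this, and the blocker changes how much, a gating loss could pass for a survival effect. The evidence I know of is slim and comes from human cultures, so I must check.

I will mark the purified NK cells with CFSE beforehand and include NK-only and T-only wells. After breaking up pairs with EDTA, I will take live single cells that carry the dye and express NKp46. Only then will I look at CD3 and CD4, removing events as bright as the T cells sharing their well. A cutoff taken from NK-only wells would remove any NK cells that had shifted.

For each mouse and treatment, I will calculate the fraction missed as 1 − (strict count/inclusive count). If the labelled cells show no shift, ordinary gating will do. Otherwise I will use inclusive counts throughout and confirm by microscopy that the dim events are single cells.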